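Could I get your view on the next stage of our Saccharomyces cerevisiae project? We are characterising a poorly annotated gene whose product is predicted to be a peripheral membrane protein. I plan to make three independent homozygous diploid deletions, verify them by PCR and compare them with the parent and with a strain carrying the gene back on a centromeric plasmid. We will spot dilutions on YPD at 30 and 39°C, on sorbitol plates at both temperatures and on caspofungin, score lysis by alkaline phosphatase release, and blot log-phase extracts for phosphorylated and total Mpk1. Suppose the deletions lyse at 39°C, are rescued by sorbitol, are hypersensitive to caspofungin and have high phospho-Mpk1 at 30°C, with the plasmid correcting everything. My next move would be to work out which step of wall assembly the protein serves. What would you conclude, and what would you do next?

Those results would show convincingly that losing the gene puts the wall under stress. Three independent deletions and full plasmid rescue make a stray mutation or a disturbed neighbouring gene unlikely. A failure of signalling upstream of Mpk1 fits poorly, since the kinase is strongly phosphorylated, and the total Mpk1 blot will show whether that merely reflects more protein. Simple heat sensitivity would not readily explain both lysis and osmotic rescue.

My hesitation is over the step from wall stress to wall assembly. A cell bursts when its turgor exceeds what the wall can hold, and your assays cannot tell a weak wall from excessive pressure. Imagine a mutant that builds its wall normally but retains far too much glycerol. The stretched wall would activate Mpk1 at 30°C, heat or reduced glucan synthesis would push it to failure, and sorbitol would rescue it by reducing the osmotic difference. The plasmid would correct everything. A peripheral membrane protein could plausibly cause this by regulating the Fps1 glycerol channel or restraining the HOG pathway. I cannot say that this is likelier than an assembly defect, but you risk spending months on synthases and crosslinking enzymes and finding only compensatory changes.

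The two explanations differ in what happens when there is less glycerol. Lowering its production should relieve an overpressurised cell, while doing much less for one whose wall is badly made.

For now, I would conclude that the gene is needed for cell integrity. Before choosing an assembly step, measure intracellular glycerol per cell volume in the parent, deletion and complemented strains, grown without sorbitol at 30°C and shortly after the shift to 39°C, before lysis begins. If it is raised, the next test is to remove it, and I should ask whether the intervention would really do that. Yeast has two glycerol-3-phosphate dehydrogenases, Gpd1 and Gpd2, so deleting one leaves a route to glycerol. A cell that cannot export it might still accumulate enough to burst, and you could wrongly dismiss pressure as the cause.

Delete both GPD1 and GPD2 in mutant and parent, confirm that glycerol has fallen, and repeat the lysis, caspofungin and Mpk1 assays. The parental double deletion will show what losing glycerol does by itself. Alongside this, compare Zymolyase digestion of your original strains, since a defective wall should tend to digest faster and a reinforced one more slowly, although remodelling can blur that distinction.

High glycerol, slow digestion and relief by the double deletion would direct you towards glycerol regulation. Normal glycerol and rapid digestion would support your move to wall assembly. Until the tests agree, report wall stress of undetermined cause.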